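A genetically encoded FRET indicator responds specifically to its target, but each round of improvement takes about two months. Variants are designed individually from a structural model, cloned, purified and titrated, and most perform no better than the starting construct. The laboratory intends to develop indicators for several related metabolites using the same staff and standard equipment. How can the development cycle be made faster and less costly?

Replace individual designs with small libraries screened in crude lysate, and purify only the winners. Structural models are good at suggesting where to make changes but poor at predicting which will improve FRET, so testing hundreds at once is more productive. A round should take about two weeks.

1. Build one modular vector. Golden Gate or Gibson junctions let the binding domain, linkers and fluorescent proteins be exchanged, so every metabolite shares the same parts.
2. Vary the fluorophores and linkers first. Cross native and circularly permuted donors and acceptors (five of each gives 25 pairs), since orientation can matter as much as distance and the best pairing is hard to predict. On the best pairs, try linker lengths of zero to about seven residues, then randomise one or two positions at each junction with degenerate primers.
3. Express in 96-well deep-well blocks. Pick 200 to 400 fluorescent colonies, grow them in autoinduction medium at 20 to 25 °C for one to two days, then lyse and clarify. Include the parent and an empty vector on every plate.
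4. Read donor and acceptor emission before and after adding saturating ligand. The ratio largely cancels differences in expression. Use buffer-only additions to measure noise, and adjust the ligand stock to the assay pH, because acidic metabolites can mimic a response by quenching YFP.
5. Retest and sequence the best ten or so, then purify three to five for affinity and specificity measurements. Combine useful changes in the next round, and check the leaders in the intended cell type early.

Pilot the method with one plate of the parent sensor. If it responds less in lysate than when purified, endogenous metabolite may be occupying it. Washing the cells, diluting the lysate or adding a plate-based nickel purification usually helps.

For related metabolites, start from the best scaffold and either swap in homologous binding proteins or mutate a few pocket residues, counterscreening against the original ligand. With a new hinged binding protein, try terminal fusions first, even if its ends barely move apart. They can still respond, probably by rotating the fluorophores, whereas two bulky insertions in the most mobile loops may disturb folding or closure. This will not suit every protein, so if those libraries fail or plateau, try inserting a fluorophore into surface loops away from the pocket. Cell sorting at a shared facility becomes worthwhile only when thousands of variants are needed and the ligand can reach the sensor.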